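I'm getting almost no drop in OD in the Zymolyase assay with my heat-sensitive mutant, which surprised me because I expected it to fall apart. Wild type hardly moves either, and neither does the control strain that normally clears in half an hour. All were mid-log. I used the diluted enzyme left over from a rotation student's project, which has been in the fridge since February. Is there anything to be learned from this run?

Only that the enzyme is almost certainly dead. Your sensitive control didn't clear, so the run says nothing about the mutant's wall. Dilute Zymolyase loses activity in the fridge and can grow contaminants.

Make a fresh stock from powder, say 10 mg/ml of 20T in phosphate buffer with 50% glycerol, and keep small aliquots at minus 20°C. It dissolves poorly, so mix before pipetting. Test old and new side by side on the control strain, which will settle the matter in half an hour.

If fresh enzyme also fails, look at the buffer. It should be near pH 7.5 and free of sorbitol, which keeps spheroplasts intact and the OD high. Adding SDS to 1% in a sample will reveal digested cells that haven't burst. Replace any reducing agent your protocol uses, and if that doesn't help, borrow a working batch of enzyme.

For the repeat, wash mid-log cells into 10 mM Tris at an OD600 of about 0.6, start with roughly 25 to 50 µg/ml of 20T at 30°C, and read every ten minutes for two hours, mixing first. Include no-enzyme controls for each strain. Test mutant and wild type both at the permissive temperature and after two hours at the restrictive one, since the defect may only appear after the shift.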